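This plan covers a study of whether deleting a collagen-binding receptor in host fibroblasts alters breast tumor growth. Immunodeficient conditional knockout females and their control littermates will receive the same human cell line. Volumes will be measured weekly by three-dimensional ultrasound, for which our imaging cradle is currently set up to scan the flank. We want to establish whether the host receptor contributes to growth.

The customary design uses flank tumors alone, but a stromal gene's effect can be invisible there and evident in the mammary fat pad. The fat pad can in turn conceal strain effects. Evidence for both patterns is limited, so we will check directly by randomizing each genotype to both sites, matching age, cell preparation and dose. We will model log volume on genotype, site, time and their interactions, with a random mouse effect, test genotype by site, and report each site's ratio and confidence interval. Any null will apply only where it was measured.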